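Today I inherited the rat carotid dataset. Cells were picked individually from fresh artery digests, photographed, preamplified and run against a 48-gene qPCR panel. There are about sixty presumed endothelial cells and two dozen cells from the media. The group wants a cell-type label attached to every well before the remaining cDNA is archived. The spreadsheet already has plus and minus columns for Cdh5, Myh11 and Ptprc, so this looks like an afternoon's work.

These values come from amplifying tiny amounts of RNA from cells pulled out of a muscular wall. A plus under Myh11 could therefore mean a trace or a full muscle complement. If I insist on a minus, I might label no wells as endothelial. That can happen in mouse aorta, although the evidence is slim and I cannot assume it holds for rat carotid.

I will go back to the raw Ct values. After keeping single, Gapdh-positive, Hprt-positive cells without Ptprc, I will graph Myh11 in the Cdh5-positive wells against the medial wells. If my candidates form a faint, separate cluster, I will draw a line midway between the group medians, checking that it crosses empty space. Wells that amplify later or never will be provisionally endothelial, and any overlap will stay unassigned.

I also need independent support from both lineages. I will look for Adgrf5 and Adgrl4 without appreciable Lgr6 or Mrgprf, using spare cDNA if necessary and checking that rat media expresses the latter pair. Last, I will note which labels change when the line moves two cycles.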